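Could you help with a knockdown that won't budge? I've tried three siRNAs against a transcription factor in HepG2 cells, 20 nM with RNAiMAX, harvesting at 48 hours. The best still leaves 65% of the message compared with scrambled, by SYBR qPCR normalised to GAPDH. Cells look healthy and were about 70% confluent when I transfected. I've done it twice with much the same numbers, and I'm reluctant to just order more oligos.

My bet is poor delivery, so hold off on new oligos. HepG2 cells grow in clumps that shield the inner cells, and 70% confluence is on the dense side for siRNA.

Switch to reverse transfection of a good single-cell suspension. For each well of a 24-well plate, mix 12 pmol siRNA with 1.5 µl RNAiMAX in 100 µl Opti-MEM, wait 15 minutes, then add about 50,000 cells in 500 µl antibiotic-free medium. That keeps you at 20 nM. Try 3 µl of lipid as well, and harvest at 24 and 48 hours. Most importantly, run a validated siRNA against a housekeeping gene under both your old and new conditions, borrowing one if you can. It should remove at least 80% of its message. If it doesn't, delivery is still limiting, and I'd try fresh lipid, then electroporation.

If the control works but your target stays high, look at the qPCR. Genomic DNA or primer dimers can put a floor under the signal from a scarce transcript, particularly at Cts around 30 or later. Check the melt curve and a no-RT control, and try a second, intron-spanning primer pair, ideally flanking the best siRNA's cut site, since cleavage fragments can linger. Confirm too that the siRNAs hit every isoform your primers detect, which takes only minutes and is worth doing today.

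The other reasonable possibility is feedback, because many transcription factors repress their own genes, so transcription rises as the protein falls. Better knockdown at 24 hours than at 48 would hint at this, and a rise in pre-mRNA, measured with intronic primers on DNase-treated RNA, would support it. Blot at 72 hours before giving up, as protein and message don't always fall in proportion.

With delivery and the assay both proven, a new siRNA pool becomes a reasonable purchase. If that also stalls, move to lentiviral shRNA or CRISPRi, where you can select the cells that received the construct.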